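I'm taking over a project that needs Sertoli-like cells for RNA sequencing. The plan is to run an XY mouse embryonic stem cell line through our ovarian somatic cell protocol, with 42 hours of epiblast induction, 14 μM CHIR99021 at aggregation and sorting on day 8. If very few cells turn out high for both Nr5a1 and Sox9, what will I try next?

Before replacing the line, I should consider what the recipe itself asks cells to become. An instruction given for one stage may still be heard at the next. CHIR99021 switches on WNT to induce Nr5a1, and might thereby feminize the cells as well. Whatever the mechanism, XY lines go ovarian in this protocol, so I'd be discarding a good line and meeting the same failure with another.

My next move will be a single addition, the WNT inhibitor IWR1 at 20 μM on day 4. The early CHIR99021 stays, as do FGF9 at 2 ng/mL and BMP4 at 20 ng/mL, which permits Sertoli-like differentiation here despite being pro-ovarian in embryos. I'll use 10% KnockOut Serum Replacement. By day 8, the double-high population should be evident with IWR1 and nearly absent without it.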